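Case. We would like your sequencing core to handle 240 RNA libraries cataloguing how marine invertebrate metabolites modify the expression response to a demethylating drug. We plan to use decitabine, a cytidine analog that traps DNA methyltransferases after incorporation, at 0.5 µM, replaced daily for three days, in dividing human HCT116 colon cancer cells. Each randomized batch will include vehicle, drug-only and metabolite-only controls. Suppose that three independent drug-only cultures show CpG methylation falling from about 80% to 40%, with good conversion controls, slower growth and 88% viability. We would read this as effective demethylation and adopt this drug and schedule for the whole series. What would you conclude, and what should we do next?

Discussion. A fall from 80% to 40% is what I would expect from decitabine in these cells, but could I get it without real demethylation? Failed conversion would make methylation look higher, and the controls are good anyway. Overconversion should affect the vehicle samples too. Selection of a pre-existing, poorly methylated population would require an enormous takeover within three days in three separate cultures, which is hard to square with slower growth and 88% viability. Growth arrest alone would not strip away half the methylation.

Does the ordinary mechanism suffice? I know HCT116 normally doubles roughly daily, and one or two rounds of replication with little maintenance methylation could halve the level. Daily replacement deals with the drug's instability. Slower growth is expected from trapped methyltransferases, so I see no reason to doubt the result or reopen the dose.

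Some expression changes will come from DNA damage and not from lost methylation. That would matter if the claim were that each gene responded through its own promoter. The aim, though, is to catalogue how metabolites modify the response to this drug, and damage signalling belongs to that response. A second demethylating agent would answer a different question.

What about a metabolite that slows division and so reduces incorporation? It would blunt the response and could resemble a chromatin regulator. Yet it would still be a true modifier of the drug's effect, and nobody is proposing to assign mechanisms from the catalogue. That distinction belongs to the follow-up of particular hits. The metabolite-only cultures already show what each compound does alone, while vehicle and drug-only cultures in every randomized batch keep drift in drug potency from passing as a metabolite effect.

None of these alternatives undermines the decision being made. I conclude with high confidence that the schedule gives substantial demethylation in largely viable cells. I would adopt 0.5 µM decitabine, replaced daily for three days, and go ahead with the 240 libraries as designed.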